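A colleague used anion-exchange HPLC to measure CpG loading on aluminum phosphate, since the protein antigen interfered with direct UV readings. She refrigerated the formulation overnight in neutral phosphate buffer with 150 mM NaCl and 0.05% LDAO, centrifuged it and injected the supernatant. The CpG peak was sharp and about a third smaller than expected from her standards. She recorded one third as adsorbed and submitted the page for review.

The conclusion is premature, because HPLC cannot tell why CpG left the supernatant. With a negatively charged adjuvant, detergent is the first suspect: 0.05% LDAO can deplete free CpG in neutral saline, seemingly through precipitation too slight to see. Controls lacking only aluminum are also vulnerable.

This isn't observed everywhere, so she should incubate, spin and inject aluminum-free CpG with and without LDAO. If the peak-area ratio is below one beyond replicate error, she should lower the detergent. Adsorption, 1 − (sample/control), becomes reportable once recovery is complete, including with antigen present.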